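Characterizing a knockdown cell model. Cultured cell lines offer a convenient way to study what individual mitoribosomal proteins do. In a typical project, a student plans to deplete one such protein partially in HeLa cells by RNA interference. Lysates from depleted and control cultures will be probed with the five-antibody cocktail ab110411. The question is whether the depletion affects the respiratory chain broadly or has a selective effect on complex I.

A claim of selectivity requires good evidence that the other complexes are spared. For complex IV, the cocktail offers only MT-CO2, which can mislead. In skin fibroblasts with partial MRPL42 loss, this mitochondrially encoded subunit gives a normal band although the complex is deficient, while the complex I marker NDUFB8 declines. A broad defect thus looks selective. Nuclear-encoded COX4 reveals the missing deficit in those cells.

A HeLa knockdown need not behave the same way, so the design should cover both subunits and the enzyme itself. Divide each harvest between a complex IV activity assay and immunoblotting. Probe one membrane with the cocktail and a duplicate for COX4, which would otherwise crowd NDUFB8. Keep signals in the linear range and use total protein as the loading reference. For each subunit, divide the normalized knockdown signal by the normalized control signal.

A fall in either subunit is informative, whereas unchanged MT-CO2 alone settles nothing about the complex. Describe complex IV as spared only when its activity is preserved along with its subunits.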